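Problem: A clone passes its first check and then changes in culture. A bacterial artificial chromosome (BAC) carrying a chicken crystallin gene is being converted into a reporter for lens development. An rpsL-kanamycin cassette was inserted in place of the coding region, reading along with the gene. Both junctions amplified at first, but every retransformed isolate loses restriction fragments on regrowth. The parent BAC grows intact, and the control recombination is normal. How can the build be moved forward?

Rebuild with the cassette facing against the crystallin gene. Remaking the present design is likely to reproduce the loss, because a cassette's direction can affect BAC stability in E. coli even when it is self-transcribed and only a placeholder. Human transthyretin is the precedent, where the reversed insertion is recoverable and the aligned one is not. No general rule follows from that single locus, so check the outcome here and try both directions at new targets.

Keep each primer's 50-base homology arm and swap the two 24-base segments that bind the cassette. Recombine, screen both junctions with PCR primers paired for the new direction, and run digests of the positives on a pulsed-field gel. Move good DNA into a fresh streptomycin-resistant host under backbone and cassette selection. The fix has worked if regrown cells remain streptomycin sensitive and the fragment pattern holds.

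You can then restore recombineering and select on streptomycin for the reporter, oriented like the crystallin gene. Finish by retransforming, digesting, and sequencing the insert and junctions.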